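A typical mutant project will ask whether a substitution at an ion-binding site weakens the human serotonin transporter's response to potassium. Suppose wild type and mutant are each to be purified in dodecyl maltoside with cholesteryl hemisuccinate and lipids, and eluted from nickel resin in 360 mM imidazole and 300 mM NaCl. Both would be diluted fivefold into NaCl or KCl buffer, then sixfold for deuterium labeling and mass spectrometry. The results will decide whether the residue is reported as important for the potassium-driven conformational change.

1. **Work out what dilution leaves.** This design gives 72 mM imidazole during equilibration and 12 mM during labeling, along with 60 mM and 10 mM sodium from the eluate. Wild-type samples containing imidazole gain extra deuterium in several regions in K+, while those in Na+ are largely unchanged. The gain presumably comes from imidazole itself. It can enlarge the apparent potassium response or cover up protection.

2. **Dialyze each protein into each ion buffer before labeling.** The conclusion depends most on this step. The mutant may respond to carryover differently from wild type, and subtracting one from the other removes only a bias that they share.

3. **Label all four conditions in triplicate at the same times.** Match pH, temperature, detergent and lipids. Replicates supply your error estimate, but cannot expose a bias present in every tube.

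4. **Calculate each protein's ion response.** For each shared peptide and time, subtract uptake in Na+ from uptake in K+. Then subtract the wild-type response from the mutant response. For independent means, the standard error of this result is the square root of the sum of the four squared standard errors.

5. **Keep peptides from susceptible regions.** The bias affects transmembrane segment 1b (TM1b), part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix. However, K+ raises uptake in loop 3 and intracellular TM12 even after dialysis, so excluding them would discard real signal.

6. **Check before using any data from diluted eluate.** For each protein in each ion, label diluted eluate beside dialyzed protein with and without pH-matched imidazole at the carryover level. Use triplicates at two or three times. Diluted versus dialyzed protein tests the preparation, and the add-back tests whether imidazole explains any gap.

7. **Decide from the dialyzed samples.** Report that the substitution weakens the potassium response only if the reduction remains there and is clearly larger than its error.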